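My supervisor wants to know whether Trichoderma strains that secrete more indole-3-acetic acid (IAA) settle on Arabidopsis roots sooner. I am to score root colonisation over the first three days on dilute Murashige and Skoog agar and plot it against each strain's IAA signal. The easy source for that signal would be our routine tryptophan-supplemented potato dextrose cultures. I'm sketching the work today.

My horizontal axis could describe secretion the roots never encounter. Some Trichoderma strains positive in potato dextrose give no detectable IAA in dilute plant medium, even with tryptophan, although they stimulate lateral roots on its agar. I'll culture each strain in both liquids, with and without tryptophan, checking thin-layer spots for position, colour and tryptophan dependence, and extracts for auxin reporter activity. Negatives will require a recovered IAA spike. Since roots might induce production, I'll plot colonisation against IAA measured by mass spectrometry in the colonisation plates themselves.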